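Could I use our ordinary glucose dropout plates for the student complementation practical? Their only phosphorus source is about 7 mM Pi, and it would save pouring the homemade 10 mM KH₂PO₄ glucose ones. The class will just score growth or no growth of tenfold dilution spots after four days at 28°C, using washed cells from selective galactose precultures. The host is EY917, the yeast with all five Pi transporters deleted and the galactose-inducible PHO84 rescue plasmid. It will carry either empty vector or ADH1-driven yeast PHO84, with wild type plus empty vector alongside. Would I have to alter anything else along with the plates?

Going from 10 mM to about 7 mM phosphate is a small step, and both are plentiful for yeast with a working transporter. Pho84 has an affinity in the micromolar range, so it is essentially saturated on either plate. The wild type routinely grows on ordinary dropout medium, which leaves me to think about the two EY917 strains.

The empty-vector strain should fail because glucose represses the galactose-driven rescue copy of PHO84, leaving it without an effective uptake system. Your ordinary plates supply glucose too, so that switch is preserved. Any residual uptake through other routes would, if anything, be slightly weaker at the lower phosphate concentration, so the substitution should not make the negative control leakier.

For the complemented strain, I wonder about high phosphate turning Pho84 down. The native promoter is repressed under these conditions, but your copy is driven by ADH1 and will be transcribed on glucose. Phosphate can also promote removal of the protein from the membrane, yet continued synthesis should maintain enough for growth, and there is no reason for that turnover to be worse at 7 mM than at 10 mM. This is also yeast's own transporter, so I have little of the concern I might have about a weak foreign one needing every bit of available substrate.

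Cells from galactose will bring along some existing Pho84 and stored polyphosphate, which may permit a few divisions and a faint haze in the densest negative spot. That would happen on the homemade plates as well. Washing removes the carried-over medium, and tenfold dilutions read after four days should separate that limited growth from real colony formation. Modest differences in growth rate between the recipes will hardly affect a yes-or-no score, and the wild type already shows whether the plates support growth.

Yes, use the ordinary glucose dropout plates, with the same plasmid selection you would have used in the homemade ones. The precultures, washing, dilutions and four days at 28°C can all stay as they are.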